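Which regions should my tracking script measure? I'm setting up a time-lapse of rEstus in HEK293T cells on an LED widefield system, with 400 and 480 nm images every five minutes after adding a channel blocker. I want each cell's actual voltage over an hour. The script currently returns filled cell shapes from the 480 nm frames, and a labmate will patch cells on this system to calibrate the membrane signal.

Measure a narrow band on the cell boundary, and screen it in both channels at every time point. Your filled shapes will contain internal spots that light up at 400 nm even when the 480 nm frame looks clean. Those inflate the denominator of F480/F400, so your labmate's membrane calibration would return voltages that are too positive.

Have the script display the band on both frames, then delete portions with spots or badly localized sensor. Apply that one edited mask to both images and take R = (F480 − background480)/(F400 − background400). Don't skimp on background estimation, as there is little signal at 400 nm and autofluorescence overlaps it.

Send the patched cells through the same script and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Away from the flat ends of that curve, use V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].

If you'd prefer to keep the filled shapes, export both ratios. Either region works if they agree throughout the hour. If the filled shapes run lower, use the band.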